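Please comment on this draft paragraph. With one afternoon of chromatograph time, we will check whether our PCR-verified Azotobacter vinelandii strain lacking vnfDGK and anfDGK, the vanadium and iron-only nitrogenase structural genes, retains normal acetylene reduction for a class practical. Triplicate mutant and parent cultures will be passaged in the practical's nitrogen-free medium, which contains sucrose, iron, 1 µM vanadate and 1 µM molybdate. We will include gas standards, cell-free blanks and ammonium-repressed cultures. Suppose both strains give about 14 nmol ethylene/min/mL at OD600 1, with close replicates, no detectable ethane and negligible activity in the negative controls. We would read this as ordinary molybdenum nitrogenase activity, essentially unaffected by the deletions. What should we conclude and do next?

What has to happen for me to write down 14? Cells must make a nitrogenase, supply it with ATP and electrons, and reduce acetylene to ethylene, which is then calibrated and divided by time, volume and density. The standards cover calibration, the blanks cover ethylene contaminating the acetylene, and ammonium repression ties the signal to nitrogenase.

Could the two strains reach the same number using different enzymes? The medium contains vanadate, so the parent might use its vanadium system. But I know as a feature of Azotobacter that micromolar molybdate represses both alternatives. Those enzymes also release some ethane from acetylene, and none appears. The mutant lacks their structural genes and still matches the parent, so I can drop that idea.

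Could stored nitrogen or metals from an earlier medium be hiding a defect? Both strains will have been passaged in the practical's own nitrogen-free medium, which dilutes carried-over nitrogen and requires them to fix their own. Stored molybdenum hardly matters when molybdate is being supplied anyway.

Might a shared limit, such as oxygen supply, make unequal amounts of enzyme look equal? Whole-cell rates can behave that way. Yet if I assume a few tenths of a milligram of protein per millilitre at this density, the rate is several tens of nanomoles per minute per milligram, which I recognise as healthy for this organism. Nothing suggests two badly starved assays, and the class needs normal whole-cell activity, which is exactly what is being measured.

I also wonder whether it matters that the deleted genes are silent under these conditions. It would if the paragraph claimed they were dispensable without molybdenum. It claims only that the strain behaves normally in this medium, and close triplicates are enough to expose a loss large enough to spoil a practical.

I am confident in the proposed reading. The mutant shows ordinary molybdenum nitrogenase activity, essentially unaffected by the deletions in this medium. I would run the afternoon as drafted and, given those results, use the strain for the class.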